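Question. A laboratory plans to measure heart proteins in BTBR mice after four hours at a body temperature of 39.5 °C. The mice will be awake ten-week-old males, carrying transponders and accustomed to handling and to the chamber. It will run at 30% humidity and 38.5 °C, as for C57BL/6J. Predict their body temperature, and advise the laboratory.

Model answer. Stress from unfamiliar surroundings should be small, given the habituation. However, the prediction rests on another population, and will err toward that population wherever the two differ. Scaling from long polymers, for instance, badly underestimates the short polymer needed to clump coated beads, possibly because short coils penetrate the coating.

Predicting 39.5 °C gives BTBR the one-degree excess over air temperature seen in C57BL/6J. A larger excess would make overheating look like cardiac sensitivity.

Overshoot is possible, though not established here. C58/J exceeds 40 °C at this setting and needs 33.5 °C, despite resting cooler, so baseline readings cannot decide. Pilot two or three mice from about 33.5 °C, reading every five minutes. Raise by 0.5–1 °C after each plateau below target until all hold 39–40 °C, removing and cooling any at 40.5 °C or in distress.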